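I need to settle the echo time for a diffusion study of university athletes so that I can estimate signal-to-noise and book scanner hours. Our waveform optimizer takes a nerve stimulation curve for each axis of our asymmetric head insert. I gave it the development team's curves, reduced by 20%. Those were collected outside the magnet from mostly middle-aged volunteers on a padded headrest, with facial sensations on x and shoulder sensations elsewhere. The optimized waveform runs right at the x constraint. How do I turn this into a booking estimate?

Remeasure the x curve in the scanner before committing to an echo time or any hours. The facial threshold increases sharply with age and with footward head placement, perhaps 20 mT/m per centimeter. Young athletes lying fully inserted could have thresholds a third or more below the bench curve, which would use up your whole margin. Checking only y and z could miss this.

Recruit 20–30 people of the athletes' ages. Use the study's RF coil at its deepest working position, and read the glabella's offset from localizers. Find first sensation at several rise times, repeating 2 and 4 cm footward, since the sizes above come from just one coil.

Fit sensation by logistic regression on amplitude, rise time, age, and offset, letting the last two interact with rise time and retaining people who never respond. Give the optimizer a curve below the median for your ages and deepest position, because half will feel the median itself.

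Then recompute the echo time. Signal scales as exp(−TE/T2), and the averages needed scale as the inverse square of that signal. Book from those figures.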